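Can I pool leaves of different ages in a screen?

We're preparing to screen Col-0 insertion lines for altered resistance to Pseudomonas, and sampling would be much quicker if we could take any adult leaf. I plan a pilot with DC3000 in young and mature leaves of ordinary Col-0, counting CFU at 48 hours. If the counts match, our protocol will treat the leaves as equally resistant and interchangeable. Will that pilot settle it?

Add a coronatine-deficient (cor−) mutant before you write that rule. In Col-0, wild-type DC3000 can give matching counts at the two ages even though cor− grows more in young leaves. You could end up pooling leaves that differ in resistance, and risk confusing leaf age with genotype.

Use five- to seven-week-old short-day plants, taking both ages from each and staying beyond leaf ten. Pick young leaves still dividing across more than half their area and full-sized mature leaves that aren't senescing. Syringe in cor− and its wild-type parent separately, each at OD600 0.0002 in 10 mM MgCl₂. Plate at day zero and 48 hours, and fix your delivery if the starting counts are uneven.

For each strain, work out young minus mature in mean log₁₀ CFU/cm², with a confidence interval. Then test the age × strain interaction, with plant as a block.

Is this sure to work? No. The mutant can expose a difference that wild type misses, but labs get different results, so your pilot has to check whether it does in your plants. It also won't tell you why. Coronatine might dampen salicylic acid defenses in mature leaves, or wild type might be nearing a growth ceiling at both ages. The second strain is useful under either explanation, and doubling one pilot costs little beside a whole screen.

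Let the outcome set your protocol. If cor− has a clearly larger gap, report both strains, keep both for age comparisons, and match leaf ages in the screen. If both have clear, similar gaps, wild type is enough under those conditions, but you still need matched ages. If neither has a gap, record no detectable difference, and pool only if the intervals exclude a difference that would matter to your screen. If they're too wide to decide, rerun both strains before pooling anything.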